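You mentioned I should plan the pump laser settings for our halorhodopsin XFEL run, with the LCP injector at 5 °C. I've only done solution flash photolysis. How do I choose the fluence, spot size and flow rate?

I'd start near one absorbed photon per retinal, with a spot about 100 µm across (FWHM) and enough flow to move the stream at least 300 µm between a pumped shot and the next X-ray pulse.

For an extinction coefficient near 50,000 per molar per centimetre at 570 to 580 nm, one photon per molecule takes about 2 mJ/cm², or about 3 at 532 nm. That is only 0.2 to 0.35 µJ for this peak fluence in your spot. Crystals absorb much more strongly than your solutions, so keep them around 5 µm thick. With femtosecond pulses, stay near this fluence to limit multiphoton artefacts. For microsecond or millisecond intermediates, use nanosecond pulses, which tolerate more. Try 1, 3 and 10 times the starting value at one delay, and take the lowest giving a clear difference map.

Measure the spot and energy at the sample position. A smaller spot saves sample but is less forgiving of stream wander. Circular polarisation reduces the dependence on crystal orientation.

Flow is stream speed times cross-section. At 30 Hz, 300 µm per shot means 9 mm/s, or about 2.4 µL/min through a 75 µm nozzle and 1.1 through 50 µm. Excited material then moves 9 µm per millisecond, so offset the laser upstream for delays beyond a few milliseconds. For tens of milliseconds, lower the repetition rate or consider fixed targets.

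Test extrusion at 5 °C beforehand and measure the speed on video. Monoolein can crystallise there, spoiling flow and scattering the pump light, so you may need a cold-tolerant host such as a branched-chain lipid (7.9 MAG is borderline at 5 °C). Also run your flash photolysis on crystals in LCP at 5 °C to choose delays, since both cooling and packing alter the kinetics.

Even while cubic, cold LCP can stiffen, run wider than the nozzle and form lumps under the X-ray pulses, which could slow the clearance of pumped material. This may matter less at your fast flow, so recheck width and speed with the X-rays on.

At the beamline, interleave light and dark shots and record a separate laser-off set. If the interleaved darks show light-induced features against that set, increase the flow or shrink the spot before collecting the series.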